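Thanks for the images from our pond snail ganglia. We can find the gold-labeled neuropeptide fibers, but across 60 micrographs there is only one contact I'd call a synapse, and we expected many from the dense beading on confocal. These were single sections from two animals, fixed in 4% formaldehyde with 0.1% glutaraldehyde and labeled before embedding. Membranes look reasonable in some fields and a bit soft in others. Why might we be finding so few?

Most likely many of those beads aren't conventional synapses. Molluscan peptidergic varicosities often release from dense-core vesicles without a specialized contact. Single sections also miss most small active zones, and soft membranes can hide the modest densities typical of snails, so one in 60 micrographs is plausible.

First check unlabeled profiles in the same images. If their synapses are clear, fixation is probably adequate. Then follow 20 to 30 labeled varicosities through serial 70 nm sections from your best existing blocks, scoring vesicle clusters, clefts and densities. That separates undersampling from real scarcity.

If unlabeled synapses are also indistinct, try 0.5% glutaraldehyde with minimal detergent, checking that labeling survives. Fix a companion ganglion in 2.5% glutaraldehyde as a structural reference, and add a third animal before concluding that release is mostly nonsynaptic.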